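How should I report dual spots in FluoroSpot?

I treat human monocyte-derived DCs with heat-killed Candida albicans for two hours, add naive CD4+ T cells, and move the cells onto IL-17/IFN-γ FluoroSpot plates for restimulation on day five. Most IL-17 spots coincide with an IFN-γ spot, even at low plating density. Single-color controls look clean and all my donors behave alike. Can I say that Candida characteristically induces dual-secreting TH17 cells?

First, rerun it with DCs primed for 48 h beside your two-hour condition. That change alone can take dual secretors from roughly three quarters of IL-17 producers to roughly a fifth.

Dectin-1 signaling induces IFN-β, which induces integrin β8 over many hours. Integrin αvβ8 and MMP14 then liberate active TGF-β, which limits IFN-γ co-production. Your T cells probably began differentiating before this happened, and the remaining days don't undo it. FluoroSpot inherits that bias just as flow cytometry would, in every donor.

1. Split each donor's DCs into short-primed, long-primed and unstimulated groups. Co-culture 1:1 with naive cells for five days, then restimulate on your plates.
2. Test supernatants on TGF-β reporter cells at several times, including T cell addition. An ELISA after acid treatment measures total TGF-β and misses the change.
3. Supply some short-primed co-cultures with 20 ng/ml active TGF-β1. Dual secretors should become a minority if its absence was responsible.
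4. Give some long-primed co-cultures 5 µg/ml blocking antibody against TGF-β receptor II. Expect dual secretors to climb to around two thirds.
5. Report all IL-17 spots per cells plated, plus dual spots divided by all IL-17 spots, including the duals.
6. Sort IL-17+ cells from parallel wells. Compare the non-pathogenic markers IL10, MAF and PTGDS with the pathogenic markers IFNG, TBX21, IL1R1 and CXCL3, remembering that neither set proves behavior in vivo.

If dual spots still dominate with long priming, examine type I interferon. Both blocked signaling and excess IFN-β prevent TGF-β activation, and excess also reduces IL-17+ frequency.

The expected sizes rest on few donors, and 48 h is not a proven optimum, so let your reporter data guide you. For now, write: "DCs primed for two hours induced mainly dual secretors, possibly because co-culture preceded TGF-β activation."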